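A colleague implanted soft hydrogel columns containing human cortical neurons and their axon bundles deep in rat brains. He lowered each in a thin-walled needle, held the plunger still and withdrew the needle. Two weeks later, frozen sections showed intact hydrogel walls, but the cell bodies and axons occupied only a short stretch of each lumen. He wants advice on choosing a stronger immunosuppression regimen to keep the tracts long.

A graft's appearance at two weeks reflects both its delivery and everything that happened afterwards. Brain can enter a bore as narrow as 420 µm on descent, packing the cells and axons together even when the hydrogel wall looks sound. Holding the plunger still during release comes too late, and immunosuppression cannot prevent this damage.

Before comparing drugs, he should make a breakaway sheath from snug polymer tubing. He should heat-seal the end, trim the seal to 0.5 mm, cut three lengthwise slits through it and confirm in gel that it opens only when pulled. The sterile sheath covers the loaded needle until full depth. With the needle clamped, he pulls the sheath up to rupture it, then removes both over the immobilised plunger.

The supporting observations are few and qualitative, so he should examine several brains straight after surgery. Cleared, immunolabelled 2 mm slabs avoid the tearing caused by thin sectioning. If distinct cell body zones and full-length axons match the preoperative images, later shortening can be investigated as biological loss, which may still be substantial.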